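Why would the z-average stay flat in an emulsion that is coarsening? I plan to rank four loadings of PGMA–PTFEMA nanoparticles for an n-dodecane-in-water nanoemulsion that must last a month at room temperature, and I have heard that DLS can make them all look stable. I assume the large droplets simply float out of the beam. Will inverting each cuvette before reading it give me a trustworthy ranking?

The effect is real in this system, across a range of loadings. Expect polydispersity to roughly double within the month while the z-average scarcely changes. The growth comes from Ostwald ripening, in which oil leaves small droplets and passes through the water into larger ones. The reason the z-average fails to register it is unclear, however. Flotation is a guess, so you cannot count on inversion to repair the measurement. DLS does follow ripening in fresh, diluted samples for about two and a half hours, but that does not validate it for a month.

Use analytical centrifugation on replicates of every loading, newly made and a month old. Load 1.0% v/v droplets into 2 mm cells and spin at 500, 1000, 2000 and 4000 rpm, collecting 200 profiles at 10 s intervals at each speed. Set the density to 0.75 g/cm³, which omits the heavier shell and so suits relative comparisons.

Overlay the volume-weighted distributions, rank the loadings by growth in mean, standard deviation and coarse fraction, and take forward the one that changes least.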